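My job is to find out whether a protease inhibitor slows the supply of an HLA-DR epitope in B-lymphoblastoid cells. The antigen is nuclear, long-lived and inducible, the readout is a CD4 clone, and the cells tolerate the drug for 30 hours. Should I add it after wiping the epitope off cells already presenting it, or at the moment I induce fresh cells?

I have a short observation window, and one design must first build its own raw material. When that start-up outlasts the window, treated and untreated samples both read nothing.

Class II feeds slowly on accumulated protein, so after induction I'd expect no recognition for 36–48 hours. My experiment would be over, and an effective inhibitor could look inert.

I'll use presenting cells. Citrate/phosphate at pH 3.1, for 20 minutes on ice, can strip class II epitopes as well as class I and leave these cells able to present again. After neutralising with excess medium and washing, I'll reculture with drug or vehicle, each beside unstripped cells. I'll fix samples in 1% paraformaldehyde from time zero to 30 hours, checking survival, a near-zero start, and enough recovery in vehicle to reveal any slowing.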